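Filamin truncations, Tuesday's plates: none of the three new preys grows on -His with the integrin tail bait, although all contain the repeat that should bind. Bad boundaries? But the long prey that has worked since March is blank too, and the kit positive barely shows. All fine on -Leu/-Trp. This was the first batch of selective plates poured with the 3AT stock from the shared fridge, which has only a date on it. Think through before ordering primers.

My best bet is too much 3AT in the new plates. Bad boundaries can't explain the March prey or the kit positive, and growth on -Leu/-Trp says the cells carry both plasmids. If that stock is stronger than I assumed, I'd get exactly this, with only the strongest pair scraping through. Less likely, I miscalculated the dilution or used the wrong dropout mix. No primers yet.

I'll check my pouring notes and ask who made the stock, then make my own 1 M 3AT, filter sterilise it and label it properly. From one batch of -Leu/-Trp/-His, cooled to about 55 °C, I'll pour plates with no 3AT, my usual concentration from the fresh stock, and the same volume of the shared stock. Each gets tenfold dilutions of the three truncations, the March prey, the kit positive and bait with empty prey, for three to five days at 30 °C. I'll spot a leftover Tuesday plate too.

If only the shared stock and Tuesday's plate fail, it's the stock. If only Tuesday's fails, it was that pour. If the controls fail even without 3AT, I'll remake the medium and use fresh transformants.

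The truncations count as untested until the March prey grows beside them. If they're still blank then, I'll try less 3AT and blot them before redesigning the ends.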